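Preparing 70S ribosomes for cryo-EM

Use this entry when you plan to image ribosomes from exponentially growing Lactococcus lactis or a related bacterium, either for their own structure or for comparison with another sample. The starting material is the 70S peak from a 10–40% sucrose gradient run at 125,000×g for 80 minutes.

1. Dialyze at 4 °C into buffer containing 15 mM magnesium acetate, then freeze a test grid. Ribosomes prepared this way show abundant 100S dimers in at least one L. lactis strain, so the peak's position cannot certify monomers. Check other species with long-form hibernation promoting factor (HPF) too.
2. Count a few hundred ribosomes in sparse regions, because crowding creates chance pairs.
3. Accept only partners attached by their 30S subunits, since that is how these dimers join. Verify the attachment in 2D averages.
4. Record the result as a grid count, because proportions in solution may differ.
5. Save dimer-rich material if you want a dimer structure. Its pairs can be pooled with those from a 100S fraction if the two intermingle during joint classification.
6. Assign the sample's role. When dimers are scarce, use it as monomers and report their level. When they are frequent, they would compromise a negative control, so replace it, trying a strain without HPF or its C-terminal domain first.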